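If you keep every setting the same, have you kept the measurement the same? Biologists switch on an introduced gene with a fixed dose of inducer, then ask whether its protein needs the helpers CBP and p300 to bind chromosomes. But removing the helpers can increase production of that protein, possibly disguising a loss of binding.

Physicists hold a microscope stage still and apply a voltage to turn the molecules in a liquid crystal. The voltage also changes the refractive index, so the focus moves anyway, and some of the apparent turning is optical. In both laboratories, the intervention disturbs something that the measurement takes for granted.

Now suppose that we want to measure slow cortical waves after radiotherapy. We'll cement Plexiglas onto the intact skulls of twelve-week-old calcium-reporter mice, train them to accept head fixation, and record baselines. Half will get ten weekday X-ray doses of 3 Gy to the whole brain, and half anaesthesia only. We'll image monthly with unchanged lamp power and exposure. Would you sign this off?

Follow the light from brain to camera, and you'll find a component that gets treated along with the subject. If it changes, fixed settings won't save us. Our counterpart of the protein level, or the focus, is the clarity of the window.

And this X-ray course can degrade a window already cemented in place. That rests on limited observation, and we don't know why or by how much. Blur and background would flatten the waves, just as you might expect from injured neurons. You'd see a decline from baseline, only in treated mice, and both controls would seem to confirm it.

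So send the plan back with the order reversed: radiation first, windows afterwards. We sacrifice the baseline and rely on a randomised, unirradiated cohort of equal age. Aim to implant everyone 7–14 days after the last dose, treating that as a working suggestion. Let them recover, train them for a week, and compare groups around days 28, 56 and 84.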